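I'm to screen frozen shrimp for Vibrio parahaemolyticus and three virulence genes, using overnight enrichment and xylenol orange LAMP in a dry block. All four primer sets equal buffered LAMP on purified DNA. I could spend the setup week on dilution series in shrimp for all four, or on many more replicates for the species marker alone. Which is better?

What I'll actually see is acidity, one step removed from copied DNA. An indirect signal loses whatever fails its added condition. Motor proteins on microtubules are like that: they can be fully bound yet diffract weakly, because diffraction also needs them orderly.

My added condition is reaching a pH below 6.7. The species reaction might manage it while a virulence reaction falls short, and I'd call the gene absent.

So I'll do all four. One set can amplify without yellowing in shrimp extract even after matching on clean DNA. I'll spike replicates at 1 to 10,000 CFU per portion, enrich, and compare colour with gel and qPCR. Any target that trails, or isn't finished that week, gets its negatives confirmed by qPCR in species-positive samples.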